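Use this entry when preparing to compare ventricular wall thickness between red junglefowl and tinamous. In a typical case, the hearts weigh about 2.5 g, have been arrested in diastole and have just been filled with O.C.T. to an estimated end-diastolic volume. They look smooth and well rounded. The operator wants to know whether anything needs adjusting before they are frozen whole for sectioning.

Freezing can rupture a right ventricle holding just one stroke volume, however sound it looks beforehand. Expansion of the medium is the suspected cause.

Withdraw roughly two thirds of the present fill, leaving half a predicted stroke volume in each ventricle. Calculate this as (0.175 × M^1.05)/2 mL, where M is grams of heart, giving about 0.23 mL here. Because the evidence for this fraction is preliminary, freeze and cut spare hearts before the rest. If walls split or medium escapes, go lower, then hold the fraction constant across species.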